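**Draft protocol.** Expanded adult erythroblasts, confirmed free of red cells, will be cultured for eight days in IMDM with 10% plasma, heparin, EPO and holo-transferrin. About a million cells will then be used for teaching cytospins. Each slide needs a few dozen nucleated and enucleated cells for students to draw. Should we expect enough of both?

**Comments.** Leftover donor red cells could be mistaken for new reticulocytes, but the starting material has none. The draft does rely on one customary base, and such a background can depress an outcome and make cells seem less able than they are. For unknown reasons, IMDM gives about 20–30% enucleation on day 8, where human plasma-like medium gives over 50%.

That shortfall may well occur here, but it matters only if you need a high yield or a measure of capacity. You need examples to draw. At 20%, a slide of 50,000 cells carries about 10,000 enucleated ones, so expect plenty of both kinds.

1. Culture in IMDM as drafted, feeding on days 3 and 6.
2. On day 8, spin about 50,000 cells onto each slide.
3. Air-dry, fix and stain with May-Grünwald-Giemsa.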